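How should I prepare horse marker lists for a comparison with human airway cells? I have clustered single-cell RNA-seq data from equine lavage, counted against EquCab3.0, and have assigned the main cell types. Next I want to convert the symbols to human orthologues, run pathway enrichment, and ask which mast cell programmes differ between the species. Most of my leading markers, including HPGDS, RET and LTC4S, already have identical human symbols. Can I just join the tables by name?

A row name in a count matrix is only the annotation's opinion of a locus, and a valid symbol can belong to the wrong gene. Your list contains a likely case, because EquCab3.0 annotation appears to call mast cell tryptase RET. A join would silently pair it with the human kinase. You could then infer spurious RET signalling in horses and conclude that their mast cells lack tryptase.

Audit the markers before converting them. Check whether TPSAB1 and TPSB2 are missing, then rank the MS4A2-positive, FCER1A-positive cluster's genes by fold change and pick out surprising entries. Retrieve their proteins, RET first, from the exact release you used, since other releases may be correct. Align the candidate against human tryptases. Strong similarity, an intact catalytic triad of histidine, aspartate and serine, and a length near 275 residues support tryptase. Genuine RET runs to about 1,100.

If that holds, remove the link to human RET and record the row as "tryptase (annotated as RET)". The evidence cannot separate TPSAB1 from TPSB2, so compare tryptase jointly across species. Only then run enrichment.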